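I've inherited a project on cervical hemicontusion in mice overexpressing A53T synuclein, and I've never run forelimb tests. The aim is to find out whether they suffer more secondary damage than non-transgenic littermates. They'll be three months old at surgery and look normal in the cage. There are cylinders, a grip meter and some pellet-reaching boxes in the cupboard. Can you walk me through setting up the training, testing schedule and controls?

I'd use the cylinder as the primary test, grip strength as a secondary one, and pellet reaching if you can manage daily training. Secondary damage itself needs histology. Check your line's onset age and compare baselines, because A53T mice can have subtle deficits while looking normal.

Run injured and laminectomy-only groups of both genotypes, balanced for sex and litter, with surgery and scoring blinded. Budget roughly 12 to 15 per injured group and 8 per sham group, refining this after a small pilot. Record impact force and displacement, and set exclusions beforehand.

Start four weeks before surgery with a week of handling. For reaching, restrict food to about 90% of free-feeding weight under your approved protocol, introduce pellets in the home cage, and establish paw preference. Train for two to three weeks, with 30 pellets or 20 minutes daily, aiming for a stable 30 to 40% success. Some never learn, so allow spares. Injure the preferred side, and feed freely from several days before surgery until weight recovers.

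The cylinder needs no training. Film five to ten minutes with mirrors behind it, and score left, right and joint wall contacts over 20 rears. For grip, average five steady pulls, testing each paw separately if possible. Injured mice may not grasp at first, so record that as a failure. Collect one cylinder baseline and two or three grip baselines.

Test on day 7, then at weeks 2, 4 and 6, adding reaching weekly from week 2. Keep the time of day and order constant, with the cylinder first. Frequent cylinder testing reduces rearing, and reaching acts as rehabilitation, so give everyone equal exposure.

Perfuse at six weeks for lesion volume, spared white matter, motor neuron counts and glial staining. Add a cohort at 24 hours, since similar early lesions that later diverge are your best evidence of greater secondary damage. Analyse behaviour with a mixed model including genotype, injury and time.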